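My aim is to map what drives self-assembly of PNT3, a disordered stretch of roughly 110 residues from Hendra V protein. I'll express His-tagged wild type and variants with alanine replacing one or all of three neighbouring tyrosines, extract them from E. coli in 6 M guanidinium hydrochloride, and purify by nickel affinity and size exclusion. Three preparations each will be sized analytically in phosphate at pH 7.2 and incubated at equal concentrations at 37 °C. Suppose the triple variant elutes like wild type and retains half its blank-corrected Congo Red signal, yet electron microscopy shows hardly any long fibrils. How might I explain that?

The triple variant probably still forms small assemblies but extends them poorly into long fibrils. Congo Red can bind oligomers and short aggregates that are inconspicuous by microscopy, so half the signal need not mean half as many fibrils.

Three alanines might favour a helix, but they amount to less than one turn, and unchanged elution argues against any substantial change in the chain's dimensions. Loss of the tyrosine side chains is the simpler explanation.

I would propose that the tyrosines support fibril elongation or stability, plausibly through aromatic contacts, while other parts of PNT3 are sufficient for the initial association.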